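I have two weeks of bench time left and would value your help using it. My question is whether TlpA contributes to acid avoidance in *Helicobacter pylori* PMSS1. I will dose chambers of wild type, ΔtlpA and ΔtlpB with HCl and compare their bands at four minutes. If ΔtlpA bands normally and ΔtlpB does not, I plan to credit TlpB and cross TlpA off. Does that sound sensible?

Both conclusions would be wrong. ΔtlpB flees acid within seconds despite making no band, and TlpD masks the loss of TlpA in your strain.

Obtain ΔtlpD and ΔtlpA ΔtlpD, and film them with your three strains at a microinjection needle steadily releasing 100 mM HCl. Cover 5 seconds before insertion and 20 seconds after, and compare swimming tracks with the starting count. Expect wild type and the singles to mostly leave in about 10 seconds while the double stays. Spend your two weeks on that comparison, and credit TlpA from the difference between ΔtlpD and the double.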